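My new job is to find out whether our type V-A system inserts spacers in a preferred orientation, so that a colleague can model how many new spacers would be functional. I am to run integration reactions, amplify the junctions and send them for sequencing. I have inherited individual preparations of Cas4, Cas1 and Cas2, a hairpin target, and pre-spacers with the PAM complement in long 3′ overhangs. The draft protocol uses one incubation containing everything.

I should let Cas4 trim the pre-spacers alone, then add the integrase, and confirm a product band before making libraries. Separately purified type V-A Cas1 can silence Cas4. The draft protocol would probably yield no detectable integration, and PCR might then amplify rare background junctions that I would mistake for an orientation preference.

I will start with 10 nM DNA and 5 µM Cas4 for 30 minutes at 18 °C, with 10 mM MgCl₂ and 1 mM DTT in the buffer. A titration and time course will tell me where shortened DNA survives. Next come 1 µM Cas1, 5–10 µM Cas2 and 150 nM target for 30 minutes at 30 °C, followed by EDTA and proteinase K. The evidence comes from one system, so simultaneous and no-Cas4 reactions will run alongside.

A band will not establish correct PAM removal or orientation, because pretreated products remain uncharacterised. I need the junction sequences for both. Before passing numbers to the model, I would also like to compare them with products from a co-expressed, co-purified complex.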